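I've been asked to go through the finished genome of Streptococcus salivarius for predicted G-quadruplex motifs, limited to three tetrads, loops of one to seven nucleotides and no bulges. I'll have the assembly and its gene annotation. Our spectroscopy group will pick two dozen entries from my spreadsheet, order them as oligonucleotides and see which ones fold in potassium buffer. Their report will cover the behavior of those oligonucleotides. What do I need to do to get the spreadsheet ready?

My first thought is whether I need randomized genomes. I would if I were going to call this organism enriched. Among oral bacteria, roughly four in five enrichment calls made against a genome-wide dinucleotide null disappear once the null holds composition fixed within 1-kb windows. Such a claim needs both comparisons and a look at repeated motifs.

But the spreadsheet is for choosing oligonucleotides, and the report is about whether they fold. Nobody is comparing a count with an expectation. A given oligonucleotide will behave the same in the cuvette whether its source genome has a surplus of motifs or a shortage. A plain scan is enough.

First, I'll fix the search rule as four runs of at least three guanines, separated by loops of one to seven nucleotides, with no interruptions inside the runs. I'll note the assembly version and scanner settings so the list can be regenerated.

Second, I'll scan both strands. For hits on the reverse strand, I'll export the guanine-rich strand in the 5′ to 3′ direction, so nobody orders its complement by mistake.

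Third, I'll group overlapping hits by locus and collapse identical sequences into one entry, keeping all their coordinates. That saves us from buying the same molecule twice.

Fourth, I'll add strand, motif length, loop lengths and the overlapping or nearest gene. A few flanking bases can go in a separate column in case the group wants longer constructs.

Last, I'll check a handful of entries against the assembly for coordinate errors and label them all as predicted motifs. The spectra will address folding in buffer, and the spreadsheet will make no statement about folding in cells.

I'll run the scan without any shuffling and send over the candidates.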